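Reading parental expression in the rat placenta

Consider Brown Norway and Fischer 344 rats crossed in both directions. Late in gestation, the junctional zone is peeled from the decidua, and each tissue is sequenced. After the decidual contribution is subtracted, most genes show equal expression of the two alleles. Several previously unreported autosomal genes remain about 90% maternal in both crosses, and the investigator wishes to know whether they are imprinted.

These reads come from fetal tissue plus whatever stays attached during peeling, chiefly the thin maternal layer in contact with invading trophoblast. That layer makes up little of the whole decidua, so its characteristic genes look ordinary in the reference.

The usual correction subtracts c × r from each gene's parental bias, where c is contamination and r is the ratio of decidual to placental expression. It works for most genes but removes too little from those of the contact layer. If maternal cells provide a fraction f of a biallelic gene's RNA, the maternal share is (1 + f)/2. A few highly expressing cells that provide four fifths of it therefore yield 90% in either cross.

To interpret a candidate, first hybridize a probe to sections with the boundary intact. Staining in adjoining maternal cells invalidates the bulk ratio, whether or not trophoblast stains, although it does not disprove imprinting. Then measure the alleles in cultured trophoblast or cells genotyped as fetal. Until that is done, record maternal bias in the tissue and leave imprinting undecided.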